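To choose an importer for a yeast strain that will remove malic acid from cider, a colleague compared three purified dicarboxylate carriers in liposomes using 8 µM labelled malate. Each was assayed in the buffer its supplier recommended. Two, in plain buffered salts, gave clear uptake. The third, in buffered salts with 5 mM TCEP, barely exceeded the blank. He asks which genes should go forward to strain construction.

Most people would rank the rates and drop the third gene, but that could eliminate the best importer. TCEP's three carboxylates can let it block a dicarboxylate carrier in spite of its size. Millimolar ingredients that mimic the substrate's binding groups need testing before a blank result counts.

Reassay all three at matched pH and salts, without reductant or with β-mercaptoethanol. Then add back 0.5 and 5 mM neutralised TCEP, since inhibition is established for only one carrier. Select genes using the uninhibited rates.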